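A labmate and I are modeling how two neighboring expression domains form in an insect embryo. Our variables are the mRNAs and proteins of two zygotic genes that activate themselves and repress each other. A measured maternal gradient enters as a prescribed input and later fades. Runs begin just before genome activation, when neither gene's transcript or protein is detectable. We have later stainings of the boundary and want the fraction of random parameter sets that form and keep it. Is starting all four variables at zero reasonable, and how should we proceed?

Your clock starts before either gene has made any product, and that settles the choice: use zeros.

Zeros mislead when a simulation opens at a stage where some regulators are already at work. In segment polarity models, for instance, ci and ptc are expressed before en. Leaving them empty briefly removes a repressor that the embryo has, so cells can fall into the wrong stable state. The remedy there is to solve that background's steady state for each parameter set. Your only preexisting regulator is the maternal gradient, which you already supply at its measured level. The accumulation of everything else is the process you are asking about, so equilibrating it would skip part of the test.

You can run an ordinary screen.

1. Choose plausible ranges for synthesis rates, half-lives, thresholds and cooperativities. Sample logarithmically where a range spans orders of magnitude.
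2. Define success from your stainings before running anything. Specify which gene should be high on each side and how far the boundary may deviate.
3. Set both transcripts and both proteins to zero at every position, with the maternal input present from the first time point.
4. Integrate each draw through genome activation and the fading of the gradient. Score it at the stained stage and again later to confirm that the boundary persists.
5. To understand failures, compare steady-state protein levels with their half-maximal constants once the input is gone. In each intended domain, the dominant protein should exceed its thresholds for self-activation and repression, while the other stays below its own.
6. Report the successful fraction with the equations, ranges and starting state, since it depends on all three.

Some sets may be able to hold a boundary yet never form one. Count those as failures, because the embryo also has to get there from nothing.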